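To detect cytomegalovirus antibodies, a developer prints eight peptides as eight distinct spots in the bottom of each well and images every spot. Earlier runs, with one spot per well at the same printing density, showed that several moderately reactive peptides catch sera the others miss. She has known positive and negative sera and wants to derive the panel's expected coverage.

Signal comes from antibodies that survive washing, helped by gripping two identical neighbors. Intermingling N peptides cuts the chance of a matching neighbor to about 1/N, which probably explains why blended coatings often lose moderate responses, although laboratories' experiences differ.

Here every peptide has its own spot, so that chance remains about one and signals should carry over. Expected coverage is therefore the ordinary union: positives reacting with any peptide, divided by all known positives. Set spot cutoffs from negatives to meet overall specificity, keep the useful moderate peptides, and check coverage on the finished array.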